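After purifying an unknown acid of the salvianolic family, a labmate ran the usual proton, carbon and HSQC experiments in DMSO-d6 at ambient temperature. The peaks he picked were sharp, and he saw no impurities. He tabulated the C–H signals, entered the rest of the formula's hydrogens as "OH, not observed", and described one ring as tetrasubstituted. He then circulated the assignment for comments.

Accepted as written, this assignment could put a substituent where the molecule has a hydrogen. Such acids can show mostly sharp peaks while certain aromatic and oxymethine signals, including their carbons, are too broad to see. Some of his "unobserved OH" may therefore be C–H. He should repeat the proton spectrum with a few microlitres of D2O in the same tube and recount, watching for new peaks. Any remaining gaps call for warm HSQC and HMBC, with 328 K as a first try. Only then should he classify the ring.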